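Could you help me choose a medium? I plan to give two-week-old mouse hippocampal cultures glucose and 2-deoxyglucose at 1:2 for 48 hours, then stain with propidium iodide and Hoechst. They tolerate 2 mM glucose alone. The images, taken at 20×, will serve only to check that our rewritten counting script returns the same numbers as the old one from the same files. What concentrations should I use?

You know that glucose level to be adequate only in unchallenged cells, and a shortfall can stay hidden until something makes demands on it. Splicing inhibitors, for instance, impair a cell's ability to form stress granules, but the loss shows only under stress.

That may well happen in your dishes. At 1:2, neuronal death rises as both sugars are lowered, although there is less inhibitor, whereas 10/20 mM can leave survival at control levels.

To mislead you, though, the extra death would have to enter your conclusion. Both scripts will read identical files, and should agree however many cells die. Use 2 mM glucose with 4 mM 2-deoxyglucose if that is convenient, skip the titration, and compare the two sets of counts image by image.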